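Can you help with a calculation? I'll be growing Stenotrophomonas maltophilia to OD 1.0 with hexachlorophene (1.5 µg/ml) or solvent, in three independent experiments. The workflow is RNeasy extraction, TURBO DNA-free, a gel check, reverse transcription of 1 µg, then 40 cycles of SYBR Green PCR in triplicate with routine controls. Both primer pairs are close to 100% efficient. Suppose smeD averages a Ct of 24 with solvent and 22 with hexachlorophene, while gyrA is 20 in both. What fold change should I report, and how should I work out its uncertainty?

At close to 100% efficiency, the product doubles every cycle, so crossing the threshold one cycle earlier means twice as much starting template. Subtracting the gyrA Ct corrects for differences in the amount of cDNA loaded.

SYBR Green also detects product from genomic DNA, so could carryover distort the comparison? It would have to supply a sizeable share of the template, which is unlikely at Cts of 20–24 after column purification and TURBO DNase. The no-reverse-transcriptase wells among your routine controls will show this more sensitively than the gel. Even a signal as early as Ct 29 would represent only about 3% of your weakest sample, and similar carryover in both groups would slightly shrink the induction. It would not explain a two-cycle shift in smeD with gyrA unchanged.

With solvent, ΔCt is 24 − 20 = 4, and with hexachlorophene it is 22 − 20 = 2. ΔΔCt is therefore −2, and you should report a fourfold increase in smeD transcript relative to solvent, normalised to gyrA.

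For the uncertainty, average the technical triplicates first, then calculate one ΔΔCt for each experiment using its matched solvent culture. Your sample size is three, since replicate wells measure only technical variation. Take the mean and standard deviation (SD) of those three values. The 95% confidence interval is the mean ± 4.30 × SD/√3, where 4.30 is the t value for two degrees of freedom. Convert each limit using 2^(−ΔΔCt).

For illustration, an SD of 0.3 cycles gives −2 ± 0.75, corresponding to a fourfold increase with an interval of about 2.4 to 6.7. Substitute your own SD, and run any significance test on the ΔΔCt values, testing their mean against zero.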